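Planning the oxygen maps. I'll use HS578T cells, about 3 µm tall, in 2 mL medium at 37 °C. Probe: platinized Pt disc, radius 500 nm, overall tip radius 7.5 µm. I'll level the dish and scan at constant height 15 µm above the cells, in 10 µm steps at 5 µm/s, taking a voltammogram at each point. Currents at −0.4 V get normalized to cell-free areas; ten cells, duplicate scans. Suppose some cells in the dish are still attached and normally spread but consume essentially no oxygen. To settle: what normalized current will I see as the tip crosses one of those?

I first ask what differs between a non-respiring cell and bare dish. The surface is 3 µm closer, so the gap is 15 µm instead of 18 µm, and hindered diffusion won't cancel exactly. Could that mimic respiration? The relevant scale is mainly the 0.5 µm active radius, which puts the tip 30 versus 36 radii away. Even the insulating sheath is two of its own radii from the cell. I estimate roughly 1% hindrance at either position, with a difference of only a few tenths of a percent. Oxygen also passes through cells, making them weaker obstacles than that estimate assumes. A dip of several percent would need a gap of just a few micrometres.

I also wonder whether the reference area sees the same background oxygen. Respiring neighbours could lower it locally, and the platinized surface could drift between readings. Those would give broad gradients or trends in time, though, with no reason to follow this cell's outline, and nearby cell-free points should largely cancel them.

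I therefore expect a normalized current of about 1.00, essentially flat across the cell, with any shape-related dip well below 1%. At this height, a non-respiring cell should look like bare dish.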